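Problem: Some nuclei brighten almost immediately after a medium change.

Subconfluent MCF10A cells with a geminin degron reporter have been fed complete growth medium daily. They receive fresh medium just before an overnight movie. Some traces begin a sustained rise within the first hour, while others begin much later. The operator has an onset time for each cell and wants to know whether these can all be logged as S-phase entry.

Solution: Log them as they stand. Onset runs about an hour ahead of detectable DNA synthesis when MCF10A cells are in their first cycle after mitogen starvation, and those experiments need an offset. This culture had complete medium every day, so the last change was an ordinary feed. Its cells are cycling, and their reporter onset roughly coincides with the start of replication. The earliest risers were simply near the end of G1 when filming began. Apply the same onset detector to every trace and add no delay.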